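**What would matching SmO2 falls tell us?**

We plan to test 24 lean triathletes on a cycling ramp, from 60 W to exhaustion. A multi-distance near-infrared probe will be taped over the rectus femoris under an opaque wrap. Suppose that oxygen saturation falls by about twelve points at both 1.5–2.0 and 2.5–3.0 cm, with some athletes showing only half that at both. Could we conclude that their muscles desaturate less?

**Best answer**

Many people would ask about stray room light, but the opaque wrap takes care of it.

I'd look instead at how much your two measurements overlap. When a single fault can fool every test, passing several adds little assurance. A milled drug powder, for instance, can satisfy thermal, diffraction and infrared checks while much of the drug is missing, because none of them establishes how much remains intact.

Both your pairs include the fat above the muscle. Slope methods largely remove thin absorbers such as skin pigment, but fat takes up real volume. It resembles muscle in saturation at rest and changes less during exercise, so it probably flattens both responses. Your weak responders might simply have a few more millimetres of it.

Similar values and falls therefore don't establish that dilution is small, even in triathletes. Measure adipose thickness at the probe site in all 24. For each pair, fit fall = a + b × thickness, and report b with its confidence interval. Also calculate 100 × (long − short)/short for total hemoglobin, where a positive value suggests layering. A flat slope over a narrow thickness range is inconclusive. If b is negative, and sex or fitness doesn't explain it, report the falls as probably attenuated and allow for thickness when comparing athletes.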